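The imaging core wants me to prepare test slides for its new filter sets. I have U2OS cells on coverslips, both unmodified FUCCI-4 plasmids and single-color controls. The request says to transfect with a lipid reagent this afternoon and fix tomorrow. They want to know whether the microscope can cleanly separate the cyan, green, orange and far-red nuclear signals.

Do the plasmids need editing first? I would delete H1-Maroon1 for a stable lentiviral U2OS line, where there is some evidence that it hampers proliferation and could skew cycle timing. But these cells will be fixed a day after transfection, and nobody will expand, sort or time them. The fusion simply supplies the far-red signal the core needs. I'll use both plasmids as they are, fix on schedule and image each single-color control through all four filter sets to measure bleed-through. Then I'll check the four-color slides at the same settings.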